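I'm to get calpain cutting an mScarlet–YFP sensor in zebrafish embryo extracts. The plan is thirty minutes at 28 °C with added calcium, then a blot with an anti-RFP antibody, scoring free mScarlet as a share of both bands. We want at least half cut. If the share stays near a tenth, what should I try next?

That score adds together signals from two different molecules. Whenever one is recovered or detected less efficiently, its share shrinks, however tidy the measurement looks. If that happens to free mScarlet, I could spend weeks improving a digest that already works.

There is reason to suspect it. Anti-mCherry blots can miss so much free mCherry that cleavage reads five to nine times lower than on a blot for the other half. Poor transfer is an untested explanation, and I don't know whether mScarlet behaves alike.

So before changing the reaction, I'll blot the same extracts with anti-GFP and calculate that fraction separately. I'll also measure FRET loss, scaled between uncut and fully cut sensor, which needs no transfer. If both come out much higher, the red blot is misleading me. If both stay low, I'll try more enzyme.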